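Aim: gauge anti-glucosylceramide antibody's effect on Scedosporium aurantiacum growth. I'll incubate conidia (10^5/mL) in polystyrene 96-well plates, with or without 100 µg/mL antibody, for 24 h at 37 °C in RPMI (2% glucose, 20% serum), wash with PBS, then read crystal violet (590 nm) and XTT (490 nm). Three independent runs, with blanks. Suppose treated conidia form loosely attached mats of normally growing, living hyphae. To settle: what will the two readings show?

Both of your readings depend on what is still in the well after the PBS wash. Crystal violet stains retained biomass, and XTT reports the reducing activity of retained living cells. They represent total growth only if treated and untreated fungus survive the wash about equally well.

With loosely attached mats, that is unlikely. Hyphae interlock, so aspiration or rinsing can lift a whole sheet at once, while firmly attached control growth stays behind. If you retained, for illustration, 90% of the control and 40% of the treated mat, identical growth would look like roughly 55% inhibition. The actual loss will depend on your washing, but it could easily be as large as any antibody effect you hope to measure. Blanks cannot correct it, and three runs would repeat the same bias.

Agreement between the assays could also mislead you. Lower staining together with lower XTT reduction looks like separate evidence for reduced growth and reduced viability, yet one lost mat explains both. XTT per unit of remaining biomass should be roughly normal, provided both readings are within their linear ranges.

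I would expect both A590 and A490 to be lower with antibody, probably with considerable scatter between wells, even though the hyphae are alive and growing normally. That would reflect weaker attachment and be easily mistaken for growth inhibition. To separate the two, image the wells before and after washing, and add XTT directly to parallel unwashed wells, using matched serum-medium and antibody blanks. Recover the washes to check for living hyphae, and measure total biomass from attached and detached material together, for example by dry weight in a scaled-up culture. Under your supposition, total biomass and unwashed XTT should be close to the control values, with the missing fungus turning up in the washes.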